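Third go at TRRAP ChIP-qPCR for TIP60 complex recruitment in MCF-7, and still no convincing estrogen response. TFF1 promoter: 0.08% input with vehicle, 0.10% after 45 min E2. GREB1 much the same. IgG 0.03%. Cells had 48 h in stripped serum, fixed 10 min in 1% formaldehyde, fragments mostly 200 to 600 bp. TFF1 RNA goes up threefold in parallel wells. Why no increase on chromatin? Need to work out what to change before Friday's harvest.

My best bet is the fixation. TRRAP binds through other proteins, so formaldehyde alone captures it poorly, and at about three times IgG I could easily miss a change. On Friday I'll fix with fresh 2 mM DSG in PBS for 30 to 45 min at room temperature, then 1% formaldehyde for 10 min. I'll recheck shearing, since it usually takes longer.

Next is residual estrogen raising the baseline, as threefold TFF1 induction is modest. I'll extend stripping to at least 72 h in phenol red-free medium, changed daily. Recruitment can also be transient, so I'll sample 0, 15, 30 and 45 min of 10 nM E2, keeping a formaldehyde-only pair at 0 and 45.

The deciding control is ERα ChIP on the same chromatin, with primers over the ER sites at both genes and a gene desert for background. High ERα in vehicle points to incomplete stripping, while low ERα throughout points to the treatment or ChIP. If ERα rises but TRRAP stays near background even at a MYC target such as NCL, I'll change antibody.

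If both controls work and TRRAP stays flat, it may simply be prebound. I'll freeze spare vehicle and E2 chromatin for EP400 or TIP60 ChIP, which I need anyway because TRRAP is also in SAGA. Both complexes can occupy one promoter, so TRRAP alone can't tell me whether the TIP60 complex was recruited.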